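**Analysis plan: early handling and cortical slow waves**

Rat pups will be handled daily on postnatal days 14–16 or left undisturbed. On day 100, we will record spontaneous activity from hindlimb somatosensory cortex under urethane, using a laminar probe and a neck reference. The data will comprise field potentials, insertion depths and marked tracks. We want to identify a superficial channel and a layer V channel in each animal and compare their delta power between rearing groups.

Channels will be assigned using the conventional adult landmarks. Those landmarks mislead when the recording itself is made at around two weeks of age. Middle-layer synaptic currents are then immature despite adult-like layer thickness, so delta reverses at about 750–900 µm and is most negative in layer VI. Our animals are handled at that age but recorded on day 100, when the cortex is mature, so no juvenile calibration is needed.

For each rat, we will calculate the mean squared voltage at 0.5–3 Hz on every contact. We will locate the sharp minimum separating positive from negative waves, expected about 400 µm below the pia in layers II–III. The superficial channel will be the contact nearest 200 µm, and the layer V channel will be the one with the largest negative waves. An analyst blind to rearing group will make these choices and carry out our routine check against the marked tracks, correcting for shrinkage. We will then compare log delta power between groups for each channel, accounting for shared litters.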